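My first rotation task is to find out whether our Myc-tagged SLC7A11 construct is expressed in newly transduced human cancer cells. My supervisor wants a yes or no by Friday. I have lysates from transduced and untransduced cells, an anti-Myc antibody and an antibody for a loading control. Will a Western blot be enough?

I would need more if I were trying to reproduce a naturally moderate line's cystine uptake. A low-expressing human cancer line can need extra tagged SLC7A11 to reach that activity, so I would then choose cells by measured uptake. But I am assigning no activity level here. I only need to know whether the protein is made, which a blot shows directly. I'll run both lysates, probe for Myc and the loading control, and report yes if the expected band appears only in the transduced lane.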